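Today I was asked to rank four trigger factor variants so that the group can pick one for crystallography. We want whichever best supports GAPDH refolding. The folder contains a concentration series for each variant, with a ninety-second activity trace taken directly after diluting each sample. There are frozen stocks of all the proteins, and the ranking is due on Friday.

I can't rank them on ninety seconds. A tighter binder could hold nearly folded subunits back from assembly longer and look worse, especially at high concentration. That delay can run beyond ten minutes, so I'll repeat the assays and keep recording until the rates have clearly stopped increasing.

I'll take each curve's steepest sustained linear slope and rank by 100 × (sample − blank)/(native − blank), with enzyme amounts and dilutions matched. I don't know that these variants behave like wild type, so I'll also check whether their lags lengthen with concentration.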